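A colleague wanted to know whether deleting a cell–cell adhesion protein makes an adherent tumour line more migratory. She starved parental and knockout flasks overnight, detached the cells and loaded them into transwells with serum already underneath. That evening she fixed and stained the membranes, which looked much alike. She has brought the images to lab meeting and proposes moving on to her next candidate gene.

Move the starvation onto the insert, with the cells close enough to touch, so that junctions exist before any attractant arrives. Detaching the parental cells dismantled the very contacts she meant to test. They could then cross before rebuilding them, as freely as knockouts would. Her membranes might look alike whether or not the protein restrains migration.

She should repeat the experiment as follows.

1. Pilot the density and settling time. Choose conditions in which parental cells stay viable and show α-catenin or the relevant cadherin along shared borders.
2. Detach both lines, wash out the serum and resuspend them in serum-free medium. Omit insulin and IGF1, which can suppress junction formation.
3. Seed about 120,000 cells/cm², which is 40,000 cells on a 6.5 mm insert with 8 µm pores.
4. Leave them for 12 hours with 100–200 µL of serum-free medium above and 600 µL below. Extending this to 24 hours may widen a difference.
5. Fix a spare insert of each line to see how many cells have already crossed. Gently move the others into wells containing 10% serum, keeping the upper medium serum-free.
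6. Fix about 6 hours later if the line is fast, or 10–24 hours later if it is slow. Divide the knockout count by the parental count from the same experiment.

To test whether contacts explain any difference, she should run both genotypes at high and low density, with and without settling, while holding total starvation constant. Sparse or freshly loaded parental cells should then approach the knockout.

This dependence is established for only one protein in one melanoma background, so the staining in her own line matters. She should keep the gene on her list until she has a negative result from controls with visible junctions.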